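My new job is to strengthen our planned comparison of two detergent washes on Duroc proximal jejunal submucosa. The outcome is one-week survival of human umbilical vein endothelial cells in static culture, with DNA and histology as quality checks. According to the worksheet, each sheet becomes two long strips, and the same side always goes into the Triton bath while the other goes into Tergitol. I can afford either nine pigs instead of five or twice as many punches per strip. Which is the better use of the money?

More pigs would normally be my answer, since they are the independent units. But what would I be measuring more precisely? These sheets have a smooth zone running beside a wrinkled zone, and these cells can survive much better on the smooth one. If the Triton strip is mostly smooth, Triton could finish first while being the poorer wash. Nine pigs would make me more confident of that mistake, and so could extra punches from the same strips. I can't count on DNA or histology to warn me, because both zones can pass and look alike.

So the cutting has to change before anything enters a bath. I'll peel away the serosa, follow the visible border with the blade, and subdivide each zone. Then I'll randomize the pieces from each pig and zone between the washes and compare day-7 survival inside each zone.

I should also look through any old photographs and frozen scraps. Any earlier run with one wash per side needs doing again.

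The new layout takes me from two groups to four. I'll fund those first and buy additional pigs with whatever is left.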